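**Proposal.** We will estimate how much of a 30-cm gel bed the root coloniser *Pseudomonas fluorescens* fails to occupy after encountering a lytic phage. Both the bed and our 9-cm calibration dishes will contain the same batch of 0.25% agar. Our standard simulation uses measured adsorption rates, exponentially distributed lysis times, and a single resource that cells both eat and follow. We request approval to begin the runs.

**Review.** Reviewers commonly ask whether gel stiffness differs between calibration and application, but your shared batch answers that.

I am more concerned that a brief observation is being used to certify a long prediction in a self-steering system. When organisms navigate by what they deplete, a casualty zone stays attractive and slowly recruits from either side. Equations that miss this response can look excellent until it has had time to act.

Your dishes may thus show straight edges, your simulation may agree, and both may overpredict the empty area in the bed. Their agreement would offer little reassurance.

For *E. coli*, leftover attractant can bring the flanks back together, after which a confined infection migrates with them. Small plates miss this, and so do models with either exponential lysis times or a merged resource. It remains a suspicion for your species, but I would make approval conditional on testing it.

Measure the latent period's coefficient of variation, CV, and divide infection into about 1/CV² stages, so that a CV of 0.2 gives 25. Give nutrient and attractant their own equations. Fit chemotactic strength and diffusion to the measured front speed. Then, without refitting, compare predicted outlines with at least 48 hours of images from an oil-covered 24-cm plate, looking especially at whether and where the flanks meet.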